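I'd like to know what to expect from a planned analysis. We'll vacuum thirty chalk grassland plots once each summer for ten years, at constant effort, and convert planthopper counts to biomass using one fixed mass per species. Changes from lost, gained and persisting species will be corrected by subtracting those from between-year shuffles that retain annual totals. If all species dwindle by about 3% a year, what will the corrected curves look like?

You might fear that errors in the mass conversion will create a trend, but your masses are fixed and cannot drift.

What matters more is that the correction carries information about the trend itself. Any such correction grows along with the signal, leaving little behind. Your annual totals will fall by roughly a quarter, and every shuffle will faithfully keep that fall. With proportions unchanged, expect corrected curves scattered around zero, wrongly suggesting a stable community.

To see the decline, measure noise inside each summer's catch. Randomly allot its individuals to two halves, choosing the first half's size from a Poisson distribution centred on half the total. Partition the halves against each other in both directions and enter the results at lag zero. For all other lags, compare first halves with first halves and second with second, since whole samples miss fewer species and wouldn't match the controls. Regress each component on lag, with random effects for plot and both years. Losses and gains should balance at zero, and the summed components should become increasingly negative as the lag lengthens.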